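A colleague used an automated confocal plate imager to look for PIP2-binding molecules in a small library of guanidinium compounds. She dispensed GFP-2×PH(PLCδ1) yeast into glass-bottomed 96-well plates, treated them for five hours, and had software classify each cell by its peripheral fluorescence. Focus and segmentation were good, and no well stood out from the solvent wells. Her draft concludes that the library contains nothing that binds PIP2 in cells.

The conclusion goes beyond what this screen can detect. With a full PIP2 supply, the reporter may hold its position against a biologically active binder, most likely by outcompeting it. Accurate segmentation cannot recover a displacement that never happens.

She should rescreen in cells whose PIP2 has been partly consumed by galactose-inducible myristoylated PI3K p110α. The essential pilot is to grow them in raffinose, add 2% galactose for five hours, and adjust induction until solvent wells show intermediate labeling. CAAX-anchored p110α would push the baseline too near the floor.

Each compound then needs treated and solvent wells for both active and kinase-dead strains, with over 100 cells per condition in at least three independent runs. Its score is the percentage-point loss in the active strain minus that in the kinase-dead strain.

Compounds with reproducibly positive scores should also preferentially inhibit reporter-free cells expressing the gentler, soluble p110α, compared with kinase-dead cells in identical medium. The supporting evidence is limited to neomycin, so she should include it at 5 mg/mL, using strains without kanMX. Hits still need total PIP2 measured to exclude depletion.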